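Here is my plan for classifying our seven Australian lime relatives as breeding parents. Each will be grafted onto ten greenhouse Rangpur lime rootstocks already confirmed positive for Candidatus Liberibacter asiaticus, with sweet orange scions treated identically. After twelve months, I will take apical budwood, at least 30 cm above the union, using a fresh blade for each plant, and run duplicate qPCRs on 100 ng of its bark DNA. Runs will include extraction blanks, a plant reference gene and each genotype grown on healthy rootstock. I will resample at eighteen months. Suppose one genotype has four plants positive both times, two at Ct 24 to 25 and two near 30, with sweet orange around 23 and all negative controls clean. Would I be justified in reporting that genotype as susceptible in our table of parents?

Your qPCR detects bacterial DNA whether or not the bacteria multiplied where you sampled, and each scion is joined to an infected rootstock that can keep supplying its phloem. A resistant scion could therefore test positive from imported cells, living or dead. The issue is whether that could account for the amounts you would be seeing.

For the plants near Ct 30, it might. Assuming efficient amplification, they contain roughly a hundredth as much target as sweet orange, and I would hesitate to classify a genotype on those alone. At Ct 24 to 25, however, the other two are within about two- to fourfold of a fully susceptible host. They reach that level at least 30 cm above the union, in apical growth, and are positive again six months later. Yet the apex shares its phloem with the rootstock on both dates, so neither distance nor persistence separates supply from multiplication. That leaves only the strength of the signal, and its meaning cannot be worked out from your design. There is experimental evidence, so far limited, that stem bark on an infected rootstock can occasionally approach sweet orange levels in plants whose leaves remain negative and whose budwood passes on no infection. Import is the likely explanation, although low-level infection has not been excluded.

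I would therefore withhold the susceptible label and record the genotype as stem-positive and unresolved. Base its classification on repeated tests of midribs and young flush, on whether its apical budwood infects healthy sweet orange over two years, and finally on new leaves sampled about a month after cutting the scion back near the union. Treat the sweet orange scions identically, and count failed grafts as missing data.

Call it susceptible if its leaves are reproducibly infected or it transmits about as readily as the controls. On bark readings alone, you would risk discarding a useful resistant parent.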